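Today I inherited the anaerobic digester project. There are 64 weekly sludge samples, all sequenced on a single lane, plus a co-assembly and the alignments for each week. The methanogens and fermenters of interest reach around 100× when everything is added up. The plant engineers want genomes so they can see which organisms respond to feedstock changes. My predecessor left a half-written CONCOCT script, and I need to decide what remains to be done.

Contigs from one genome should divide their reads among samples in the same expected proportions, whatever their length. That remains true when counts are tiny, and any bias shared by all weeks cancels out.

This matters because I have only about 1.6× per week. The script would add pseudocounts, take logs and fit Gaussians to values heavily shaped by chance. Had I been designing for CONCOCT, I would have picked perhaps a dozen contrasting weeks at about 8×, each with its own coverage. Summing everything into one column now would just destroy the signal. A multinomial mixture lets me turn the 64 weeks to my advantage, so that is what I will fit.

1. I will drop contigs under about 1 kb and tabulate raw reads x_ij for contig i and week j.
2. Given its total, each contig's row is multinomial. Organism k gets a weight π_k and weekly fractions a_kj adding to one.
3. I will seed K groups from the quarter of contigs with the most reads, by hierarchical clustering with cosine distance.
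4. I will calculate log π_k + Σ_j x_ij log a_kj and convert these scores to memberships q_ik summing to one per contig. The updates are π_k ∝ Σ_i q_ik and a_kj ∝ Σ_i q_ik x_ij, both normalized. After iterating to convergence, I will place each contig in its most probable group.
5. I will select the K with the smallest BIC, −2 log L + K(P+1) log N, with likelihood L, P = 64 and N contigs.

Syntrophic partners worry me, since organisms that vary in proportion can share a bin. Strains may also stay mixed. I will check single-copy genes for completeness and contamination, and taxonomy wherever references exist.

The advantage rests largely on simulations, and other groups' findings are mixed. I should simulate a digester community at my depth and compare both binners on precision, recall and adjusted Rand index.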